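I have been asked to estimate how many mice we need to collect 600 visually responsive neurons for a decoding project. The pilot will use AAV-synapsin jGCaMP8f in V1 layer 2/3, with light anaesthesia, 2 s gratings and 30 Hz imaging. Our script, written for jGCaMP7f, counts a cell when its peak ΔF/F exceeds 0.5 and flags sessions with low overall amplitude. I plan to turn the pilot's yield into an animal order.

Running the script as it stands would undercount usable neurons and make me order too many mice. In this preparation, 8f's grating peaks are roughly 0.4 times those of 7f at the 75th percentile, even with its bigger single-spike signal. Responding cells would slip beneath the 0.5 floor, and sound sessions would get flagged.

So I need to change the counting rule. I'll use a one-way ANOVA at P < 0.01 for increased fluorescence during gratings, which finds similar responsive fractions with the two sensors.

The session flag needs its own reference. I'll take healthy 8f controls at our stimulus and frame rate, extract every cell's preferred-grating peak, and compute the summary the flag uses. Baseline, neuropil and inclusion settings stay fixed. Pilot sessions then get judged against that control range.

I expect a responsive fraction close to what the same test gives on our 7f data. I'll divide 600 by the mean number of ANOVA-positive cells per pilot mouse, round up, and request that many animals.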